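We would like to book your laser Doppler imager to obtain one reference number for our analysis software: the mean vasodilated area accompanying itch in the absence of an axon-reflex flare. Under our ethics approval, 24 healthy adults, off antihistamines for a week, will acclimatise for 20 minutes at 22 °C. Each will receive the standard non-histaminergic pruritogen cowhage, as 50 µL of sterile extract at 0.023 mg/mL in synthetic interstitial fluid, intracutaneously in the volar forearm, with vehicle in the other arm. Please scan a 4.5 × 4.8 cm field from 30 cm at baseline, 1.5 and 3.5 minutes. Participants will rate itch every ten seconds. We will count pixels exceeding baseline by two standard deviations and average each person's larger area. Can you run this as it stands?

The scanning looks feasible, so my question is whether the images would show itch without a flare. Your washout and acclimatisation are reasonable, and scans at 1.5 and 3.5 minutes should catch an early vascular response. Synthetic interstitial fluid should be fairly bland. The needle and bleb will raise perfusion locally, but the vehicle arm will show by how much. Thresholding and taking the larger area will count some noise, which that arm also reveals.

The injection does something else, however, which vehicle cannot control for. It changes which cells meet the cowhage. Cowhage's reputation for itch with little or no flare rests on spicules, which deposit tiny amounts of the protease mucunain very superficially, near epidermal nerve endings. You would put 50 µL of extract, about 1.15 µg of material, into the dermis, among mast cells, vessels and the endings of the mechanically insensitive C fibres that drive broad flares. The protease, or other extracted constituents, could activate those fibres directly or through histamine release. The low concentration doesn't exclude that, and your participants will have no antihistamine to suppress it.

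I can't say that a flare will occur, but you cannot assume its absence for this preparation and route. Itch ratings would not distinguish the mechanisms, and your pixel count would absorb any flare into the mean. You could end up calibrating the software on the very response the reference is meant to exclude.

So I wouldn't run it as it stands, and I'm fairly confident of that. Please amend the protocol and ethics approval to use native cowhage spicules, with heat-inactivated spicules on the other arm. We should scan the first few volunteers to confirm itch without spreading vasodilation, then book the full 24.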